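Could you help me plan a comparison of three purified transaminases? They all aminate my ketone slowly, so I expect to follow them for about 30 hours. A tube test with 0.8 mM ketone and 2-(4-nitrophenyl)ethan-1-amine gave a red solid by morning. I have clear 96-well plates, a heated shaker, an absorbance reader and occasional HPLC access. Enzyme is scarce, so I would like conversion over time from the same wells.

Plan to collect that solid on the plate's seal. In an upright well it makes an opaque suspension that is only semi-quantitative, whereas on adhesive film it forms a transparent layer you can measure.

1. Set up 200 µL reactions in quadruplicate, containing your ketone, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5. Include blanks without acceptor and standards with 0.1–1.0 mM pyruvate in place of ketone.
2. Press optically clear adhesive PCR film firmly over every well and record a baseline.
3. Shake the plate **upside down** at 37 °C and 600 rpm, with the liquid against the adhesive.
4. For each measurement, turn it upright and **read through the attached film** at 440 nm, averaging nine positions per well.
5. Invert it and continue. Never fit a new film, or you will lose the deposit and all later values will be too low.

Let the standards react to completion, which takes about 24 hours, and confirm by HPLC that the pyruvate is gone if you can. Fit a line to their blank-corrected absorbances. Product in mM is (blank-corrected absorbance − intercept) / slope, and your percent conversion is 100 × product / 0.8.

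The response is quantitative up to 1.0 mM product, which covers your reactions. If you later need more range, use less volume per unit of film area and recalibrate. Judge the enzymes on their entire curves, since the quickest starter may inactivate early and finish behind.

Experience with this approach extends only to 36 hours and one film type. Test your film for leaks and linearity, and watch that the standards hold steady if you run longer. The color reflects donor consumption, so verify the winning enzyme's yield by analyzing the amine directly.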